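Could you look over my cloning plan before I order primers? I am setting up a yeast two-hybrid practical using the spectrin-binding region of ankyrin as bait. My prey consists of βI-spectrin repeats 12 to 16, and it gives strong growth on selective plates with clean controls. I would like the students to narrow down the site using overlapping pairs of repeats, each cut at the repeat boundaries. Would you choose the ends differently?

Keep those ends. I would add a prey starting inside a domain if binding were unexpectedly poor and that domain might harbour an inhibitor, as the second calponin-homology domain of β-spectrin does in its first helix. Your fragment contains no calponin-homology domain and already binds well.

Clone repeats 12–13, 13–14, 14–15 and 15–16, leaving the linker within each pair intact so that every junction is represented. Have the students plate these beside the parent and an empty prey, check expression of the negatives, and assign the site to the pair that grows.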